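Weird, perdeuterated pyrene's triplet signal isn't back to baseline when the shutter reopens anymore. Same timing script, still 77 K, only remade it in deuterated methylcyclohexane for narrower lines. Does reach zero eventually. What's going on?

Most likely the triplet really does live longer now, and your old dark interval is too short. Perdeuterating pyrene already removes much of its internal radiationless decay, giving a lifetime of seconds. Because decay rates add, small losses to the solvent can then matter. Deuterating the solvent can reduce those too, possibly because C-D vibrations take up the energy less readily than C-H vibrations. The eventual return to zero fits that picture, but the size of the change depends on the system, so measure it.

Record one full decay with the shutter closed for about a minute, and fit an exponential plus a constant. Set the dark interval to at least five lifetimes, which leaves under 1%, or seven if you need a clean baseline for fitting. For example, a 5 s lifetime needs 25 to 35 s. Run the old tube the same way if you still have it, since the comparison helps separate the possibilities:

1. A clean but longer exponential in the new tube points to the solvent isotope effect, provided both were degassed and frozen alike. The sample is fine, and only the script needs changing.
2. If the old tube decays faster and nonexponentially, it may have contained oxygen or another quencher that the new preparation lacks. Degassing both identically should shrink the gap if oxygen is responsible. You would still keep the new sample and wait longer.
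3. If the lifetimes match, the narrower lines may simply have made the signal tall enough to reveal a tail that used to sit in the noise. The normalised traces will then overlap, and a longer wait fixes that too.

If the extra waiting makes averaging painfully slow and you only need the spectrum, you can keep the short cycle. Take the background before any illumination or after a full decay, because a dark trace containing leftover triplet subtracts real signal. For kinetics, use the full wait and keep the microwave power below saturation.

In data you've already collected, don't treat the points just before reopening as zero, since that makes the fitted lifetime too short. Refit using the true dark baseline, and report the new lifetime with its solvent, noting that it was deuterated.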